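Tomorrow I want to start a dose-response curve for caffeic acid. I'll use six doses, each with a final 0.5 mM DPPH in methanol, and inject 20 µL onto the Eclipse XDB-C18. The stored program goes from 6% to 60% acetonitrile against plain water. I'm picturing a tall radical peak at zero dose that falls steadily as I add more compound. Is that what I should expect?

Most people would run the six doses straight away and credit every missing bit of radical to caffeic acid. I can't assume that. A water-rich, unbuffered gradient on this column turns DPPH into DPPH-H by itself. The amount varies, and even 1 mM can disappear completely. At half that, my zero-dose peak might be tiny or missing, leaving me nothing useful to divide by. Water might encourage recombination, or trace reductants might be involved, but I needn't settle that to proceed.

First, I'll make sure neither eluent bottle contains acetic acid. It degrades the radical even at 2.5 mM.

Next, I'll inject fresh 0.5 mM DPPH alone on the stored program and at isocratic 60% acetonitrile, both at 20 µL and the same flow. I need 517 nm for the radical and 330 nm for DPPH-H. If the radical areas and radical/DPPH-H ratios are similar, 0.5 mM stays. If the gradient loses radical without gaining DPPH-H, I'll look at solubility, adsorption or other products. If it loses radical and gains DPPH-H, that's conversion during the run.

For conversion, I'll put DPPH alone through the gradient at several levels from 0.5 to 2.5 mM and plot the ratio. I expect it to flatten around 2 mM, probably because excess DPPH swamps a limited loss. I must check that I'm not just saturating the detector.

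If the plateau does start there, my first try will be 2.5 mM in the final mixture, followed by the same two-way comparison. Starting with more acetonitrile is my fallback, provided the peaks stay separated.

Once the comparison looks right, I'll run the doses with a DPPH-only control on the same gradient and plot 100 × (1 − sample radical area/control radical area).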